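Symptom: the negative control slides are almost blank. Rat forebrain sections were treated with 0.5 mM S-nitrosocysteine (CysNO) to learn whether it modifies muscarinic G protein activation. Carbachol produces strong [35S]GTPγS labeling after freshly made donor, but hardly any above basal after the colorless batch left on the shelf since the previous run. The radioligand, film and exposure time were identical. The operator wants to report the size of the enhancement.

This pattern can arise when fresh CysNO enhances the response while its aged stock suppresses it, probably through unidentified breakdown products. Comparing the two then inflates the enhancement. The evidence is limited, so check your batch as a separate treatment against untreated and pH-matched vehicle sections, using several receptors, including adenosine A1. General suppression disqualifies it as a control. Report 100 × (fresh agonist − fresh basal) / (untreated agonist − untreated basal). Establish specificity by reversing the effect with 1 mM dithiothreitol during labeling and reproducing it with fresh S-nitrosoglutathione.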